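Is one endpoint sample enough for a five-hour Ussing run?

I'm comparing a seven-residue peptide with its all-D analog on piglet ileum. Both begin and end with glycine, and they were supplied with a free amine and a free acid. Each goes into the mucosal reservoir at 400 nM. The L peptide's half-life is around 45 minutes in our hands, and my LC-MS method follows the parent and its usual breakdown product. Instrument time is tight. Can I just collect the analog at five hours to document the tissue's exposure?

Collect an early time course, and plan for only about a tenth of the analog to remain at five hours. An endpoint would do if the concentration stayed flat, but yours may well not. Switching to D-residues leaves achiral glycine unchanged, and brush-border peptidases can remove a free terminal glycine even when its neighbor is D.

1. Double the L half-life as a first estimate, which gives 90 minutes. This assumes similar tissue condition, exposed area and reservoir volume. It suits your unblocked glycine ends, but should not be used for capped or cyclic peptides, or those with D-residues at both termini.

2. Work out 2^(−t/half-life) from the moment of dosing. At 300 minutes you get about 10%, or 40 nM. Repeating this with 45 and 180 minutes brackets the answer at roughly 4 to 125 nM.

3. Calibrate from about 4 to 500 nM, and make sure the bottom standard is quantifiable once diluted with quench solution. Your L comparator could finish below it.

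4. Add transitions for loss of the N-terminal glycine, the C-terminal glycine and both. D-substitution can change which product dominates, so a weak signal for your usual fragment would not demonstrate stability.

5. Pilot the analog at 0, 30, 60, 90, 135 and 180 minutes. Regress ln(concentration) on time and calculate the half-life as −0.693/slope. If the points bend, don't extend the line to five hours.

6. Check that products accumulate as the parent declines. Otherwise, you may be seeing tissue uptake or adsorption to the chamber.

Spend your scarce instrument time on that pilot. The twofold rule has little data behind it, and other labs' findings are mixed, so it may not fit your peptide.

If you also have a functional readout, try the main fragments in combination with the parent. Fragments in large excess can inhibit a parent's effect, but whether that matters at the levels formed in a bath is unsettled.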